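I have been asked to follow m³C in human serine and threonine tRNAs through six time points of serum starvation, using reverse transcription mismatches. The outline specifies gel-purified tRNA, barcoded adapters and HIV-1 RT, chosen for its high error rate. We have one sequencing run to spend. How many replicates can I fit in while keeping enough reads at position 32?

My read budget rests on an enzyme picked for how it behaves on ordinary templates, although the job concerns one unusual base. Tools ranked on one task can change places on another. Making frequent mistakes on easy ground says little about getting past an obstacle.

Here a molecule reports m³C only if the enzyme both crosses the site and miscopies it. Each stop costs me a usable read. If I budget as though HIV-1 RT must be the best at this, I may spread the run too thinly and miss a modest starvation response.

The better starting enzyme is ProtoScript II. Although it derives from M-MuLV, it stops less at m³C than HIV-1 RT and mutates slightly more than either that enzyme or RT-1306. The reason is unknown, and other sequences or better HIV buffers could change the order.

So I will run a pilot before fixing the replicate number, estimating read-through from cDNA lengths on a gel to spare our one sequencing run. I will add synthetic m³C RNA before adapter ligation and use ProtoScript II in its supplied buffer with 1 mM dNTPs and 10 mM DTT, for one hour at 42 °C and then 16 hours at 35 °C. Then I will pool only as many replicates as leave my scarcest target with about a thousand reads across position 32 in each library, enough to hold sampling error to a few percentage points.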